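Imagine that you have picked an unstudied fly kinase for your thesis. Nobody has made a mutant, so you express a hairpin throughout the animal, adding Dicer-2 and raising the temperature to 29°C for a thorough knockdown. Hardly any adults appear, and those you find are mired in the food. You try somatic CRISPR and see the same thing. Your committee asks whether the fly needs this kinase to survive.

You cannot say yet. The methods have different off-targets, but there are many ways to make a fly sick, and two artifacts can look identical. Boosted RNAi is especially risky, so repeat it without Dicer-2 at 25°C and 29°C, including hairpins against dispensable genes under all three conditions.

The deciding experiment, though, is a null. Cross your guides to nos-GAL4 with UAS-Cas9, and sequence two independent deletions that remove essential coding sequence and shift the frame. Raise trans-heterozygotes at the temperature that gave the phenotype. Invert the vials before eclosion, or adults lost in the food will pass for developmental deaths. Compare your counts with Mendelian expectations and control crosses.

If the nulls share the defect, claim a requirement, ideally with rescue. If they are healthy, might they be compensating? Run each reagent in nulls and in wild type. Compensation predicts that nulls are protected. A reagent that still kills flies with no functional target is producing an artifact. Nobody knows how often agreement misleads, so check your own gene.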